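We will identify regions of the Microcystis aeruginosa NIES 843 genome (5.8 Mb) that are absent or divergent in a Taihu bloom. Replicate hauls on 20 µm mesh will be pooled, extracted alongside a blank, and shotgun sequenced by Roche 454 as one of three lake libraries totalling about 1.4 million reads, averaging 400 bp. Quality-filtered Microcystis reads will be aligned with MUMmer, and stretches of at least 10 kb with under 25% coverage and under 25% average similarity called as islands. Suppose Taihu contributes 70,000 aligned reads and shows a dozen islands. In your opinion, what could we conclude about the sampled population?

Let's start with whether chance could leave these holes. We have 70,000 reads of 400 bp, or 28 Mb, giving roughly 4.8-fold coverage. A 10 kb stretch should receive about 120 reads, while falling below 25% coverage requires only about seven or fewer. Random sampling essentially never does that, even across 580 such windows. Halving the effective depth for 454 duplicates or uneven amplification still leaves a wide margin.

Now we walk through the handling. The mesh retains colonies and loses many single cells, so it defines which population we sampled. Mucilage may hinder lysis and favour some strains, but extraction will not remove particular chromosomal segments. Pooling fills gaps wherever one haul carries the sequence, and contaminating DNA, which the blank checks, can only add reads.

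Could the software create holes? Quality filtering removes scattered reads, rarely nearly everything across 10 kb. Microcystis is rich in repeats, which MUMmer can miss when using unique anchors, so we should allow repeated matches. However, individual insertion sequences are typically only 1–2 kb, making them an unlikely explanation for a dozen long gaps.

We can therefore conclude that about a dozen NIES 843 regions are absent, rare or too divergent to align in the net-collected Taihu population, consistent with a shared backbone and flexible gene content. We cannot say that every cell lacks them, since a strain at 1% would contribute only about one read per 10 kb, and this comparison does not reveal genes unique to Taihu.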